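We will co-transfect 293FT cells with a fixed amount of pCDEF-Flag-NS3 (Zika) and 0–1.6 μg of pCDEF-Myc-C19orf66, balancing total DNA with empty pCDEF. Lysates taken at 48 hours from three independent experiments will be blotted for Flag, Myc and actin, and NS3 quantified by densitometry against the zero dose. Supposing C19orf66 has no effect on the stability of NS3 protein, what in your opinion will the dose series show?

The NS3 band reflects synthesis and recovery as well as stability, so the question is whether anything else changes along with the C19orf66 dose.

The added plasmid could reduce NS3 transcription by competing for uptake, transcription factors or, in these T-antigen-expressing cells, replication machinery. However, the filler is the same pCDEF backbone, so total DNA, the ratio of DNA to transfection reagent and the promoter load stay nearly constant. Only the small difference in plasmid size and the insert itself remain. A large transcriptional fall would require C19orf66 to repress the EF-1α promoter strongly, and there is little reason to expect that from a mainly cytoplasmic RNA-binding protein.

Empty vector does not match the translational load, and C19orf66 can itself interfere with translation. Its best-established targets, however, are programmed frameshifting and viral RNAs, whereas this construct makes an ordinary capped message that needs no frameshift. Producing one small extra protein might plausibly lower NS3 by roughly 10–30% at the highest dose, which abundant, long-lived actin would not reveal. A severalfold loss would need much stronger inhibition than is likely here.

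Lysis could also matter, since NS3 drawn into RNA granules might be discarded with the pellet. Most of it would have to become insoluble to mimic strong degradation, and lysing directly in SDS avoids the issue. The small Flag and Myc tags are unlikely to introduce any dose-dependent effect.

The series should therefore show Myc-C19orf66 rising while Flag-NS3, normalized to actin, stays close to the zero-dose value, perhaps with a modest dip at 1.6 μg. A steep, progressive disappearance is not expected. If one did appear, NS3 mRNA measurements and a co-transfected pCDEF-GFP control would help locate the loss of expression before it was attributed to degradation.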